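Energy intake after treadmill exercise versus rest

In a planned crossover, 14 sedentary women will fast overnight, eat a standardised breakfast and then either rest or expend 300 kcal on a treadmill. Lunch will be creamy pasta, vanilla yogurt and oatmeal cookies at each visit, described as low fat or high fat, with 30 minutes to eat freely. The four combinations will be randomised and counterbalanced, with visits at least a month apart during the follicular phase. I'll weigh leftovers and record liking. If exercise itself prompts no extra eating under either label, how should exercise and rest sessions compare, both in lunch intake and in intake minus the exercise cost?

Each woman serves as her own control, with the same breakfast, foods and cycle phase, so the comparison depends on whether anything besides exercise differs systematically between her visits.

Repeated lunches are one candidate, since familiarity could raise intake and boredom could lower it. To imitate or conceal compensation, that drift would have to be large and aligned with the exercise sessions. Visits a month apart leave little scope for monotony, and counterbalancing spreads any first-visit effect across conditions. Fourteen women cannot be divided perfectly among four sequences, but even a rough 100 kcal order effect would leave a bias of only about 10 to 15 kcal. The liking scores would also reveal any substantial drift.

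The other issue is the subtraction. If 300 kcal is the gross treadmill expenditure, it includes energy that would have been spent sitting still, and this does not cancel when nothing is subtracted for rest. For a session approaching an hour, that amount is roughly 50 to 70 kcal, partly offset by a small rise in metabolism after exercise. It changes the size of the true energy gap modestly, but is far too small to remove it.

Lunch intake should therefore be about the same after exercise and rest under each label, even if the label itself shifts how much is eaten. Intake minus the exercise cost should be about 300 kcal lower in the exercise sessions. For illustration, a 700 kcal lunch on both days gives 400 kcal after exercise and 700 kcal after rest. If resting expenditure over the same period is also subtracted on rest days, the gap becomes roughly 240 kcal. This lower relative intake follows arithmetically from the lack of compensation at lunch, so it does not indicate appetite suppression or show what happens later in the day.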